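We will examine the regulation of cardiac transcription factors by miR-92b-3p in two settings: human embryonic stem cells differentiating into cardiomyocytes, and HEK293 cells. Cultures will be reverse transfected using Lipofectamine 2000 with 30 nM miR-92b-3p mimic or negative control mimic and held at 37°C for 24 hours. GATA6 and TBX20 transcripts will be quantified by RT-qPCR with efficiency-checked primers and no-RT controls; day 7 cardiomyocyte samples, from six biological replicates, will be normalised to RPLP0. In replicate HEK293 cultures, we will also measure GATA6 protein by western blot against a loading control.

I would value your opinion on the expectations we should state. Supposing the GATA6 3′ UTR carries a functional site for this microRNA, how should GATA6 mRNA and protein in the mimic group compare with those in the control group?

Both GATA6 mRNA and protein should be lower with the miR-92b-3p mimic than with the control mimic. State this as reduced mRNA in both cell settings and reduced protein in HEK293 cells.

A functional 3′ UTR site recruits microRNA-loaded Argonaute, which promotes deadenylation and decay of the transcript and represses its translation. A 30 nM dose and 24 hours are reasonable for seeing this. Expect partial repression, roughly 20 to 50% for the mRNA, as is usual for a single site. Protein may fall further because translation is also inhibited, or lag while existing GATA6 turns over, so predict the same direction for both without requiring equal fold changes.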